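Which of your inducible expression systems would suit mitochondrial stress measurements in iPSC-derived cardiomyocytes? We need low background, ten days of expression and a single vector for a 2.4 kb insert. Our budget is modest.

I'd choose an all-in-one, third-generation doxycycline-inducible system, with a Tet-On 3G type transactivator and a TRE3G type promoter. It has low background, suits ten days of induction and uses a cheap inducer. I can't confirm particular products or prices here, so match those features to the vector map.

The best format depends on your starting cells:

- If you differentiate your own iPSCs, I'd use piggyBac. It carries 2.4 kb easily and avoids virus costs, though it needs a one-off co-transfection with transposase. Choose a CAG-driven transactivator and an insulated backbone to limit silencing.
- If you buy cardiomyocytes or need results soon, use lentivirus after differentiation. Your insert brings an all-in-one vector near the practical packaging limit, so omit extra reporters and expect to concentrate the virus.
- If you'll use the line for years, AAVS1 knock-in gives a defined copy number, but takes longer and can still silence.

Doxycycline inhibits mitochondrial translation, so it can alter the very thing you're measuring. Titrate from 10 to 500 ng/mL, aim for 100 or less if expression allows, and replace it every 48 hours. Include empty-vector or luciferase cells with and without doxycycline for the full ten days. If even low doses affect respiration, a cumate switch is a reasonable alternative, though less established in these cells.

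Before scaling up, run one small differentiation and check protein at days two and ten of induction, alongside uninduced cells. Tet promoters that work well in iPSCs often silence during differentiation, and immunostaining will reveal patchy expression that a blot hides. If that happens, move to lentiviral delivery into the cardiomyocytes. Use serum-free medium or tetracycline-free serum to keep background down.

For Seahorse assays, stop antibiotic selection beforehand, optimise seeding density and FCCP, and normalise to cell number. Avoid fluorescent reporters that overlap with TMRM or MitoSOX if you plan to use them.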